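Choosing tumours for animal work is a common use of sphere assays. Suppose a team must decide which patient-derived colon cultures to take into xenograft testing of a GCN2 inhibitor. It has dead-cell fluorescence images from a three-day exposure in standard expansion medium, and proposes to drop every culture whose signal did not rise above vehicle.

Exclusion is premature if the medium contained Y-27632, because this supplement can conceal core killing. Wash compact spheres and repeat drug and vehicle treatment with and without it for 72 hours. Provided withdrawal is tolerated, retain cultures whose core death exceeds their matched vehicle. The evidence is slight and varies between laboratories, making this local check essential.

Internal nutrient gradients make added starvation unnecessary, although functional TP53 appears necessary. Before discarding remaining negatives, confirm that the inhibitor blocks starvation-induced ATF4. Glutamine restriction serves only for exploration, since both protection and killing are reported.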